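A target can go undetected because its sample hinders the detection.

Peptides from immune HLA molecules are often desalted on C18 resin before mass spectrometry. Polymers and detergents can come through too, probably suppressing ionization and helping to explain why fewer peptides may be identified after this cleanup.

DNA extracted from cat faeces can carry PCR inhibitors, so infected animals test negative. Washing the faeces with solvent first reduces the inhibition. In both cases, a clean standard run separately would give no warning.

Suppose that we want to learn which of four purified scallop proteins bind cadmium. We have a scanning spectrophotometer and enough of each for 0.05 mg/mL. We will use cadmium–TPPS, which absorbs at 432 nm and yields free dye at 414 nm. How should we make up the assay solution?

Here too, the sample has direct access to the detection chemistry.

| Case | Interferer | Loss |
|---|---|---|
| Peptides | Probably polymers, detergents | Identifications |
| Faeces | Inhibitors | Parasite positives |
| TPPS | The protein itself | Real binders |

Proteins can bind freed TPPS and red-shift it, concealing the 414 nm peak. No cleanup can remove this interferer without removing the sample, so block the interaction with SDS. Combine 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate, let the complex form, and add 0.1% SDS. Before accepting any negative, check that EDTA raises a 414 nm peak in that protein's presence.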